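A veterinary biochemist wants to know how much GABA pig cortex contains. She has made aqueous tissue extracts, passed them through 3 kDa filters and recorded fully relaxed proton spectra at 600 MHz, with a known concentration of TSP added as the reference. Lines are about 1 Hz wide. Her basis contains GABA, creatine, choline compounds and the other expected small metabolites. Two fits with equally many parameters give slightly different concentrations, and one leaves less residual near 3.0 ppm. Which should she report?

The usual choice is the fit with the smaller residual, and its weakness is that a residual cannot show whether signal went to the right component. This matters in edited spectra of living brain at 3 T. There, a basis without macromolecules lets GABA widen over them and over a neighbouring 3.2 ppm feature, improving the match while spoiling the estimate. Whether that can happen here follows from how the spectrum is formed.

1. Write the data as y = aG + B + U + noise. Here G is the GABA pattern, a is its amplitude, B contains the other modelled metabolites, and U is whatever the basis omits.

2. With B accounted for and the shape of G fixed, least squares returns, on average, a + (G·U)/(G·G). Each dot means multiplying point by point and summing. Bias therefore requires omitted signal that overlaps GABA. Allowing G to broaden lets it reach more of that signal.

3. Identify U in these samples. The 3 kDa filters removed the macromolecules. The choline signals near 3.2 ppm are already in B, and lie about 0.2 × 600 = 120 Hz away, over a hundred linewidths. Nearby creatine is also modelled. Thus U is negligible, and so is the bias term.

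4. With nothing extra to cover, widening GABA beyond its real shape only worsens the match. Residual size has its ordinary meaning, so calculate Σ(data − fit)² over the same range for both fits. Their parameter counts are equal, so take the lower value, checking as usual that the remainder resembles noise.

5. Convert the fitted areas. GABA's 3.0 ppm signal represents two protons and the TSP singlet represents nine, giving [GABA] = [TSP] × (GABA area/TSP area) × 9/2.

She should report the closer fit, scaled for dilution, extract volume and tissue mass. No additional component is needed.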